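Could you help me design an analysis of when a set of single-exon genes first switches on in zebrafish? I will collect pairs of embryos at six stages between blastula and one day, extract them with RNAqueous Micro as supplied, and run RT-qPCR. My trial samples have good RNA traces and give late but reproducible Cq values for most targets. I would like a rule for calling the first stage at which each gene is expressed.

Switch to RNeasy Plus Micro and establish your genomic DNA background before calling any onset. Single-exon assays cannot distinguish cDNA from DNA, and genomes per embryo multiply during development, so carryover could imitate activation.

For samples this small, the gDNA Eliminator column usually leaves very little. Your kit's DNase can leave appreciable DNA that even another digest does not entirely clear. Support for this choice is narrow, and more cells may saturate the column, so pilot your earliest and latest stages.

1. Extract about five samples with DNA removal and five without. Give half of every eluate a heat-labile double-strand-specific DNase.

2. Omit reverse transcriptase and assay 2 ng for a multicopy repeat and a reference gene amplifiable from DNA. Include water controls. A blank gene assay alone can conceal residue that the repeat detects.

3. Calculate the surviving fraction per assay as 2^(Cq untreated − Cq treated).

4. Accept faint repeat-only signal. If the gene amplifies, adopt the additional digest and recheck.

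Then call onset at the first stage where replicates consistently amplify well ahead of that target's own control lacking reverse transcriptase.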